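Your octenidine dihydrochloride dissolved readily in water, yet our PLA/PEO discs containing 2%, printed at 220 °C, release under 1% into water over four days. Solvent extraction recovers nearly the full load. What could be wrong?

Most likely the octenidine no longer behaves like your powder. Heating to about 220 °C can leave it sparingly soluble in water though still antimicrobial, possibly through loss of HCl, so water can greatly understate what the discs can release. This is not firmly established, so heat a little drug at 220 °C for five minutes, then check its water solubility and HPLC profile, since UV alone can miss degradation.

Rerun the release in 2 wt% Tween 20 at 37 °C, starting with 20 mL per disc and ensuring that this could dissolve three times the load of heated drug. Read at 280 nm with matched standards and drug-free discs as blanks. High release means water was the limit. Run simulated wound fluid too, since Tween probably overstates delivery to a wound.

If release stays low, the octenidine may be locked in the PLA, which is glassy at 37 °C and needs connected PEO to let water in. Dry and weigh a soaked disc. If it has lost little of its PEO, try 30 to 40% PEO, or replace some with PEG, and print thinner with open infill.

The next candidate is ionic binding. Octenidine can pair with PLA's carboxylate end groups, which multiply when damp polymer is melted, and pure water offers almost no ions to displace it. Compare discs for 48 hours at 37 °C in water, 100 mM acetate buffer at pH 5, and 30% ethanol, with standards in each. A jump in buffer points to binding or better solubility in acid, so change your medium. A jump only in ethanol favours entrapment or poor solubility.

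Released drug could also be disappearing onto glass or filters. If your extraction used spent discs, that is already excluded. Otherwise, take a 2 µg/mL standard through the whole procedure, and if recovery is poor, use polypropylene and centrifuge instead of filtering.

I would run the Tween test, weighing and media comparison before printing again. Drying the blend thoroughly and printing at 180 to 190 °C, if it flows, should reduce both drug changes and end group formation. If neither a new medium nor a cooler, more porous print helps, coat plain discs with octenidine and PEO from aqueous ethanol.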